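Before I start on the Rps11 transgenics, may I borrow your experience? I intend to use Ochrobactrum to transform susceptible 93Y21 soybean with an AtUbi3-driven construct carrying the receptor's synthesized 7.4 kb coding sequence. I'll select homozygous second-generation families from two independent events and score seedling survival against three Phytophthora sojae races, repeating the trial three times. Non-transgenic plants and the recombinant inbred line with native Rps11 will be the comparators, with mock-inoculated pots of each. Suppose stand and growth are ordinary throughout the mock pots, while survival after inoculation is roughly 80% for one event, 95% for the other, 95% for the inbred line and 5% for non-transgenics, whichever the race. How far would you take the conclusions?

Survival tells you that a seedling escaped lethal infection, which could reflect resistance or a failed inoculation. With only 5% of non-transgenics surviving each race, escape cannot explain much. An inactive construct should leave your events near that same 5%.

Could transformation itself provide the protection? An insertion effect or tissue-culture mutation would have to produce strong resistance in two independent events, which is very unlikely. A constitutively expressed receptor could also switch on defence generally, but activation strong enough to give 80 to 95% survival would usually cost growth, and your mock pots look ordinary. Subtle priming remains possible, though it is a poor explanation for matching the native gene.

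I would conclude that this coding sequence, driven by AtUbi3, is sufficient to confer strong resistance to all three races in 93Y21, and that this strongly supports its identity as Rps11. One event matches the inbred line, while the other gives somewhat less protection, plausibly through lower expression. That difference doesn't weaken the conclusion. I would limit the claim to seedling resistance against these races, since wider race coverage, field durability and yield haven't been tested.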